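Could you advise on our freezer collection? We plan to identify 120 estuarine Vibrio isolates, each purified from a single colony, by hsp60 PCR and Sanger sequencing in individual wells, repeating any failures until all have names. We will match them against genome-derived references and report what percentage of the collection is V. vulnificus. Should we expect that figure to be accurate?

A species percentage obtained after PCR does make me pause, because when different templates are copied together, the easily recovered ones gain share at the others' expense. In hsp60 sequencing of whole communities, V. vulnificus and V. cholerae can read about twice their cell share, possibly through primer affinity and their having a copy on each chromosome.

For that to happen, though, the amount of product has to stand in for the number of organisms. Each of your wells holds one isolate, and it counts once whether its band is brilliant or faint. A second gene copy cannot give it a second entry in your table.

So expect an accurate figure for the collection. Identify the isolates as planned, divide the number of V. vulnificus by 120, and report that percentage without correction.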